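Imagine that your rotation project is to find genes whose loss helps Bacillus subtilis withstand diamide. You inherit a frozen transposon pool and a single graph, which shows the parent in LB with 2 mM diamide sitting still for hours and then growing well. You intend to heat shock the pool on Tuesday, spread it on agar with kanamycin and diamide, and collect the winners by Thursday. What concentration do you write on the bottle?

Write 2 mM, and you will probably lose the winners along with everything else. Your graph shows what a crowd can do. The likely explanation is that the crowd's thiols consume the diamide, while a solitary cell on agar is continually resupplied.

Think nearer 200 µM, and expect little margin: half can let weak satellites through, and double can leave nothing. Because strains and conditions differ, spread your actual heat-shocked inoculum on fresh plates at 0, 50, 100, 200, 300 and 400 µM. Take the dose giving distinct, satellite-free colonies at 40 hours.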